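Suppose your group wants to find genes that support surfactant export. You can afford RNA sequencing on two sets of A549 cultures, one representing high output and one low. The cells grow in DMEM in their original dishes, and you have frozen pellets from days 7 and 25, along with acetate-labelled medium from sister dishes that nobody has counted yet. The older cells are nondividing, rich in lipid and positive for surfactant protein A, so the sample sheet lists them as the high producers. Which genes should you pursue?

Before we choose any genes, we have to check that sheet, because its labels are probably backwards. These cells secrete most, relative to their protein, at about one week. By day 25 they make hardly any phosphatidylglycerol, they respire weakly, and something like one in three may be dying or dead. They can still hoard sterol esters and express surfactant protein A. Follow the sheet, and you could nominate stress genes as drivers of export.

So extract and count the lipids in that saved medium. Multiply counts per millilitre by the volume, divide by the matching cell protein, and check the result per cell as well. Remember that broken membranes can inflate the old samples' counts.

Then grow a fresh series for days 4, 7 and 10, labelling sister dishes for the final 48 hours and checking unlabelled ones with annexin V and propidium iodide. You need that series because the peak is not precisely established. Assign your sequencing groups from measured secretion in viable cultures, and treat the resulting genes as candidates, since age and density change together.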